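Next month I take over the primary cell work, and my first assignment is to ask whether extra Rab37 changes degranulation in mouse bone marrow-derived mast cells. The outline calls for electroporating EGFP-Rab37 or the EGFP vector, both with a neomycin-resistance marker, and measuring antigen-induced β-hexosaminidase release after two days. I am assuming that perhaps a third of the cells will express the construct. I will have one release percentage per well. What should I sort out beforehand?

With most cells lacking the construct, a flat result would tell me little. A pooled measurement could miss a real change in the minority.

Electroporated RBL-2H3 cells offer a possible remedy. There, 24 hours of G418 increases EGFP-positive cells from around half to around nine-tenths and exposes a Munc13-4 effect that is otherwise slight. Elimination of untransfected cells is the favoured explanation, with more expression per cell also possible. Neither benefit is established in primary mast cells or at efficiencies far from half, so I need to try it here before relying on it.

1. I will confirm that both vectors confer resistance in mammalian cells, since G418 would otherwise kill my transfectants too.
2. I will prepare at least double the usual cells for the treated dishes, having no reliable survival estimate.
3. I will split each transfection in two, giving Rab37 and vector dishes both with and without selection.
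4. Following a 24-hour recovery, the selected pair will receive 0.6 mg/ml G418 for 24 hours. That dose is borrowed from RBL-2H3 cells and is only my starting point.
5. At 48 hours, I will count living cells and measure the green fraction in all four conditions.
6. I will assay equal viable numbers of IgE-sensitised cells in replicate, measuring stimulated, spontaneous and total activity. Each Rab37 dish will be compared with the vector dish that had the same treatment.

This comparison will tell me whether selection helps in my cells. It cannot tell me why, and I will not scale the effect by the green fraction.

If enrichment is weak, I will adjust the dose or improve delivery before calling Rab37 inactive. If its effect is already clear without the drug, I will skip selection. If it is clear only with the drug, I will select both arms for the rest of the project.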